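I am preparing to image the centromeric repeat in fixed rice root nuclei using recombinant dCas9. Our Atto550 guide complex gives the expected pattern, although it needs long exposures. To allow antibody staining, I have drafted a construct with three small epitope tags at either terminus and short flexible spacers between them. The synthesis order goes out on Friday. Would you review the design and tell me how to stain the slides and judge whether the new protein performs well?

Change the order to six ALFA tags at either terminus. That should roughly double the signal your draft would give under the staining below.

A lone block of three tags is no brighter than one tag, perhaps because antibodies obstruct each other. Beyond that, each doubling of the total approximately doubles the signal until you reach twelve. Your draft totals six, and its spacers will not measurably compensate. Do not double again, because twelve at each terminus produces poorer labelling with extra background.

The finished protein should read, from the N terminus, six ALFA tags, dCas9, six ALFA tags and a histidine tag. Keep five-residue glycine-serine spacers between copies simply to match the known working construct.

For staining, bind the ribonucleoprotein with your Atto550 tracrRNA, and carry out the ordinary CRISPR-FISH wash, post-fixation and block. Cover the nuclei with minibody, which is anti-ALFA nanobody joined to rabbit Fc, at 1:500 in 1% BSA/PBS. Leave them in a humid chamber at 37°C for one hour. Wash with PBS for five minutes, three times. Follow with Alexa 488 anti-rabbit at 1:100 for another hour at 37°C. Finish by washing, dehydrating, air-drying and mounting with DAPI. These dilutions are starting points, so titrate them using a slide without guide.

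To judge performance, first look for matching green and red foci. Then stain with the new protein and any tagged comparator at the same concentration. In 25 to 50 nuclei apiece, subtract each channel's background from its focus intensity and divide the green result by the red. Take background within the nucleus, away from foci. Also report the undivided intensities and background, since the ratio can disguise weak DNA binding.

This recommendation has a narrow basis, so your own comparison matters. Totals between twelve and twenty-four tags, and longer spacers, remain untested.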